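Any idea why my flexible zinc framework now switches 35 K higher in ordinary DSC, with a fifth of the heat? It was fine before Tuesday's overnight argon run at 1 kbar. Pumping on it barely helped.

My best bet is that the argon has changed your material, perhaps permanently. At 1 kbar it can enter even a nominally closed framework and become trapped when it contracts, so pumping at room temperature may do very little. Residual guests can shift the balance between the phases and stop much of the sample from switching, which would explain both changes. Part may also have become a dense, inactive polymorph, which pumping is unlikely to reverse. Nitrogen can do this to ZIF-4 far below its usual collapse or recrystallisation conditions, though your combination may differ.

The next candidate is water picked up during unloading, or oil from the compressor or lines. Water should leave with heat, whereas oil needs washing out with a dry, volatile solvent that the framework tolerates, followed by reactivation. Third is partial amorphisation. Damage readily explains the lost heat, and strain or smaller crystallites can move the transition too.

The quickest way to separate these is TGA on about 5 mg alongside untouched material, ideally with mass spectrometry. Look for argon at m/z 40 and water at 18, using nitrogen or helium as the purge. Oil usually comes off later and adds aliphatic bands near 2,900 wavenumbers in the infrared. Take a powder pattern before heating anything, too. Sharp peaks with altered positions or intensities suggest guests or another phase, while weak, broad peaks over a halo suggest damage. Check new reflections against dense polymorphs, and refine phase fractions above and below the transition to see how much still switches.

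Then weigh a small portion and repeat your original activation, typically overnight under dynamic vacuum at 100 to 150 °C if it is stable there. Reweigh it, load it dry, and run three DSC cycles with the old settings and a pierced lid. Mass loss with a peak moving back and growing would be good evidence for guests.

If heating fails, soak it in the usual exchange solvent for a day or two and reactivate, since reopening the pores can reset a stuck phase. If diffraction stays poor or a dense phase remains after that, switch to fresh material. Treat Tuesday's data as describing a new material, pairing them with the DSC taken afterwards and reporting heat per total and per active mass. Next time seal the powder in a deformable capsule with a fluid too bulky to enter the pores.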